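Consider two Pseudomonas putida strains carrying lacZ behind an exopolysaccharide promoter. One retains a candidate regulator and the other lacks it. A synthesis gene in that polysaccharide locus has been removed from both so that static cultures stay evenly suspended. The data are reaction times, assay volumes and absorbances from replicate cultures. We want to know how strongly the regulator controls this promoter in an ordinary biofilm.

Color accumulates in proportion to enzyme and time, so activity per cell mass is Y = 1000 × (A420 − 1.75 × A550) / (minutes × mL × OD600).

Let R and M equal 1 when the regulator and synthesis gene, respectively, are deleted, and 0 otherwise. Blocked synthesis may alter regulation, so we must allow a joint term:

ln Y = b + rR + mM + iRM + error.

Subtracting within the existing pair removes b and m but leaves r + i. Ordinary biofilms depend on r, which could be nearly zero despite a large sum. Only the matrix-intact pair isolates it.

Therefore, add that pair and assay all four together in static culture. Homogenize whole cultures and check aliquot agreement, normalizing all strains to lysate protein if clumps remain. Report the fold changes, exp(r) and exp(r + i), with absolute differences.

Little evidence exists on how often i matters, so test it as the two-way ANOVA interaction. Confirm any deletion-only effect in rebuilt strains, call it background dependent, and draw biofilm conclusions from r.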